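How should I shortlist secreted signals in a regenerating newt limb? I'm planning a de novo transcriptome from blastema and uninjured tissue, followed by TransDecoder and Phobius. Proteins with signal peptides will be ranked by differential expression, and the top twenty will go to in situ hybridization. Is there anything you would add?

Before ranking, take proteins with an early helix but no signal peptide, restart each at the methionine nearest the helix, and give Phobius another try, tracking your edits. Some TransDecoder predictions get a membrane helix where a signal peptide should be, so your filter could drop an interesting ligand however strongly it is induced. A start codon chosen too early may be responsible. Since you're working in newt, compare a sample of the switched sequences with curated homologs. If they align with secreted proteins beginning near your new starts, rank the gains as putatively secreted along with your other positives.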